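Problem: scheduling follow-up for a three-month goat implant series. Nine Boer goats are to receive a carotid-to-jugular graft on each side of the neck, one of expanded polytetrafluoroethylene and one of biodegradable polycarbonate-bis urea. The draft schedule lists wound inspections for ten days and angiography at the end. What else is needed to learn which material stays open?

Add Doppler scans of both jugulars, before surgery and every week, and inspect each goat daily for head swelling, dullness, head pressing, unsteadiness, blindness or seizures. With these grafts on both sides, some goats develop narrowing of both veins and brain swelling within about four weeks and must be euthanized. Final angiography would come too late. Labs differ in what they find, so let your first few goats serve as the check, with humane endpoints agreed beforehand.

If both veins narrow or any sign appears, call the veterinarian immediately, however well the grafts flow. For later goats, first try a single graft, randomizing side and material and preserving the other jugular. This takes twice the animals and its protection is unproven, so continue surveillance.

If a goat dies early, examine its brain, jugulars and graft junctions. Count both grafts, because a survivors-only tally can overstate how many stay open.

If the first goats remain healthy and drain well long past week four, retain the pairing and monitor every animal.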